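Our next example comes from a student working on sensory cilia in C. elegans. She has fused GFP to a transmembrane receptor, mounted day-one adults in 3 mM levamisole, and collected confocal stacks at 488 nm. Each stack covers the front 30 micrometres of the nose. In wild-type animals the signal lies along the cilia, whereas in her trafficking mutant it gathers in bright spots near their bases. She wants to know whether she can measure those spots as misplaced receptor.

Images like these arise when the laser excites everything fluorescent in its path, so each pixel adds the tag's light to the animal's own. In adult worms, that becomes a serious problem in and around the intestine, whose granules glow green and red and can pass for labelled vesicles. There, a brief dip in plain 95°C water removes nearly all of the glow at 488 and 561 nm. Membrane-anchored reporters generally survive it, although many others do not, and each must be checked against live animals.

But look at where she is imaging. The intestine begins behind the pharynx, well beyond the front 30 micrometres. Her field holds no gut granules, so heating would gain her nothing and would add a preparation to validate.

She should carry on with live worms. She images both genotypes with the same unsaturated settings, includes untagged animals as usual, and subtracts local background. Then she divides the signal at the ciliary base by the signal in base and cilium together, and compares that fraction between genotypes, treating each worm as one observation.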